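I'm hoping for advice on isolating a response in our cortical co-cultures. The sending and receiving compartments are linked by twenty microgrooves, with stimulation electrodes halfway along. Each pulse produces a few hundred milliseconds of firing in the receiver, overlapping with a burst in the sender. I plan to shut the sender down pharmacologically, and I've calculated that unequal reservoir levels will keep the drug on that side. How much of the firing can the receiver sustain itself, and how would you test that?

Choose a drug that will do no harm in the grooves, because flow calculations may fail once axons fill them. I would put 50 µM CPP and 50 µM CNQX in the sender. They suppress excitatory transmission and let your electrodes keep launching spikes. With tetrodotoxin, most evoked responses can disappear, apparently because it reaches the stimulated axons. The receiver's spontaneous activity would look fine, and you might wrongly conclude that its response depended on sender bursts.

Collect a baseline train, then repeat it after a sham medium change and after dosing. Maintain the receiver's level about 2 mm above the sender's, and leave 20 minutes after each change. Compare spike counts on both sides in the 10–300 ms window.

You want sender bursts abolished and the receiver still responding, perhaps with an earlier peak. Look for surviving intrinsic or antidromic spikes in the sender, and rule out antagonist leakage before interpreting a smaller receiver response. The evidence is limited to one chip design, so pilot this first.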